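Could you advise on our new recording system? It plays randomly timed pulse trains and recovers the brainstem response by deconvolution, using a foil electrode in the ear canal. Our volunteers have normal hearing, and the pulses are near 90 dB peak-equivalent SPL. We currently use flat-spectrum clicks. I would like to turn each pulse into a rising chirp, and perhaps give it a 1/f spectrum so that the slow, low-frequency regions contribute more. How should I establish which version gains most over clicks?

Make the flat-spectrum chirp your leading candidate. Deconvolution and a canal electrode do not alter how the cochlea is excited, and at your level low frequencies also drive the base. Sweeping the pulse separates that drive from the on-frequency drive, which probably explains why chirps shrink basal responses. A 1/f tilt deepens this loss without improving percentage apical gain, so expect less benefit even for wave V, and little or none for wave I.

Give each chirp a click matched in spectrum and energy, using the same pulse timing. Record all four in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Deconvolve, then subtract successive responses. Align click and chirp within each resulting band, integrate absolute amplitude around each wave, and compute 100 × (chirp − click)/click, bootstrapping over volunteers.

Negative basal values reveal a loss that shifting your existing click data could never show. The supporting evidence is limited, so confirm that the bands explain your broadband gains before choosing.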